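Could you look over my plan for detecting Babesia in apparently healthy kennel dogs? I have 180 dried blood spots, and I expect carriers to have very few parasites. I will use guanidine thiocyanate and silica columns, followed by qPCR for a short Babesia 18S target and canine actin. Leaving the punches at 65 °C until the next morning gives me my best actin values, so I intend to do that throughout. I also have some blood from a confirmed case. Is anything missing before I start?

Choose the incubation by Babesia recovery before you use the survey cards. With sparse Plasmodium falciparum, overnight lysis under these conditions can make parasite DNA undetectable even as host DNA recovery improves. The evidence comes from one laboratory, the mechanism is unknown, and the effect is not established for Babesia. Still, your actin values cannot tell you whether it is happening.

1. Dilute the positive blood in uninfected dog blood to a low level that you can still detect consistently. Dry matched 50 µL spots and store them like your survey cards. Heavily infected spots could stay positive despite a large loss.
2. As a starting buffer, use 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5. Keep the salt and alcohol as specified, since changing them can also cost parasite signal with little warning from actin.
3. Shake at least three spots at 65 °C for one hour and at least three overnight. Bind, wash and elute each set as soon as its incubation ends, using equal volumes.
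4. Run both targets in duplicate. With efficient amplification, relative recovery is about 2^(one-hour Ct − overnight Ct), using the Babesia values. A delay of three cycles means that about an eighth as much was recovered. If the signal disappears, use your detection limit to put a bound on recovery.
5. Use one hour unless the parasite results show that longer is at least as good. If you later need a long amplicon for species identification, try two hours and confirm it in that assay.
6. Carry a weak Babesia spot and a blank through every survey batch. If the positive fails, repeat the negatives however good their actin looks.

When you cannot finish a batch that day, leave its punches dry and begin in the morning.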